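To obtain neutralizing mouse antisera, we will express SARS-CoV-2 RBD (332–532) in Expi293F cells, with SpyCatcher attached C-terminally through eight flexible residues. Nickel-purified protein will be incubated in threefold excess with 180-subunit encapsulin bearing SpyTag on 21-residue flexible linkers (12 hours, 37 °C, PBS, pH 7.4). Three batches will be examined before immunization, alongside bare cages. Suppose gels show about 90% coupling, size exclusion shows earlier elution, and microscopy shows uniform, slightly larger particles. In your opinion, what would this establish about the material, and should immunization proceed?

Let's start with what each measurement tells us. The SpyTag–SpyCatcher bond survives denaturation, so the gel shift reports covalent attachment, and 90% means about 160 RBDs per cage. Earlier elution tells us the particles have grown. That alone could mean aggregation, but uniform, slightly larger particles under the microscope argue for intact, decorated cages. We wouldn't expect a dramatic outer shell in the images, because small domains on flexible linkers tend to blur.

Could we have attached RBD that is misfolded or hidden? To spoil the immunization, most copies would have to lose their neutralizing surfaces. Our fragment contains all four native disulfides, stops short of the potentially unpaired cysteine at 538, and is made in mammalian cells that can fold and glycosylate it. Twelve hours at 37 °C in PBS is mild for this domain. The C-terminal attachment also lies away from the receptor-binding face, and the linkers give it room to move. Wholesale loss is therefore unlikely, although ACE2 binding would be a quick way to confirm it directly.

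Then we should account for the excess. If we add three RBDs per tag and couple 0.9, about 70% of our RBD remains free. Injecting the crude mixture would distort the particle dose, but a fusion of roughly 40 kDa separates easily from a cage of over 10 MDa. We simply collect the particle peak from size exclusion.

So, if all three batches agree, we have established reproducible production of intact, uniform cages densely and covalently decorated with RBD. Yes, we should proceed, using the purified particle fraction, dosed by RBD content, after the usual endotoxin check. Neutralizing antisera are the likely outcome, and testing the sera will establish their potency.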